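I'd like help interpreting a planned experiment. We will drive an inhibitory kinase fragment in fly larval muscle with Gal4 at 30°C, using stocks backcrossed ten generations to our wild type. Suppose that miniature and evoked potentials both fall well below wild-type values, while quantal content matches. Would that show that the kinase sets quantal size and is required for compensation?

Reply: Genetic background is the familiar objection, but your backcrossing largely answers it. What remains is that you add a delivery system along with its payload, and delivery can generate effects unaided. Acid and base fed into a shallow well to switch a surfactant create vortices even without surfactant, possibly by buoyancy.

Your driver and warm incubator could similarly earn the kinase undeserved credit. At 30°C, muscle Gal4 alone can reduce miniatures by 35–40%, by an unknown route, while quantal content rises about 50%.

Compare with driver heterozygotes reared alongside. Lower quantal content than theirs counts even if it equals wild type's, so don't require both differences. Heat plus impaired receptors can also block compensation. Repeat at 25°C, verify expression, and show that a comparable receptor impairment is compensated there before claiming a homeostatic role.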